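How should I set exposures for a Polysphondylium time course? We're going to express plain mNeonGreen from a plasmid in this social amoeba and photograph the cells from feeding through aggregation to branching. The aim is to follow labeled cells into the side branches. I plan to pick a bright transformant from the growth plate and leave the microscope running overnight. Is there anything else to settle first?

**Best answer:** Most people would set the exposure on feeding cells and turn up the laser if later frames looked dim. That assumes the label lasts. In a developing social amoeba, plasmid-expressed mNeonGreen that is unfused or follows a partner can lose most of its fluorescence by the slug stage. Labs differ on this, and it isn't established for your species, so run a pilot.

Image growing cells and about ten whole multicellular structures at the stage you need, keeping the settings fixed. Subtract the background from untransformed cells at each stage. Judge each structure as a whole, since a few good-looking cells can persist among many dark ones.

If the signal lasts and is distributed as expected, keep your plasmid. If it fades, first try the yellow protein Achilles in the same vector. Both can be imaged with 488 nm excitation and a 525/50 filter. Should both fade, examine the promoter, plasmid and optics. Book the overnight run with whichever label stays bright in the branches.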